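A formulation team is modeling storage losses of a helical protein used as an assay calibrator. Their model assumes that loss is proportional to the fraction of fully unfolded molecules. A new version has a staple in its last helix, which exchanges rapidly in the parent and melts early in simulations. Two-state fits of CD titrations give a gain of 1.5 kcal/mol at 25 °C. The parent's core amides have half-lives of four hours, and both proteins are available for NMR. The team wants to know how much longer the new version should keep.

Question 1. Most people would first multiply the storage life by exp(1.5/0.59), or about thirteen. Why is that unsafe?

Answer. That calculation assigns the whole CD gain to global unfolding. The stapled helix is labile, and it contributes ellipticity whether or not it helps hold the core shut. Its melting can blend with the core's transition into a curve that looks convincingly two-state. Stapling may then move the curve while scarcely reducing the fully unfolded population. Thirteen is a likely ceiling within this model, and the true factor could be near one.

Question 2. How should the team obtain the number their model needs?

Answer. They should measure amide exchange in both proteins, matching the CD conditions and checking for self-association. Early one-dimensional spectra will catch fast sites near the staple. Two-dimensional spectra should follow a shared schedule, dense from one to twelve hours, with a few points over the following week. Rates need roughly 5% precision to resolve a modest difference.

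For each amide, they calculate PF = k_intrinsic/k_observed. Provided that reclosing is much faster than chemical exchange (EX2), the most protected core sites give ΔΔG = RT ln(PF_variant/PF_parent). The fully unfolded fraction falls by that same PF ratio, so this ratio is the model's storage multiplier. Averaging in sites near the staple could inflate it.

Question 3. If the core ratio is close to one, should they abandon the staple?

Answer. They should first test whether it protects locally, by looking for slower exchange nearby, sharper amide lines, more helical chemical shifts and slower proteolysis. If degradation actually begins at that helix, the staple could extend storage life by a route their model omits. Evidence on such discrepancies is too thin to supply a standard correction to CD, and any shelf-life claim needs a direct storage test.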